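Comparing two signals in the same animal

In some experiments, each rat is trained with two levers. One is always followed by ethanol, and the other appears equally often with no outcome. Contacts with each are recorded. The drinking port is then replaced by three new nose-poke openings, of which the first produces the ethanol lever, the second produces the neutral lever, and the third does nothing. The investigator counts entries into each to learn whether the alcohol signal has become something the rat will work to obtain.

This design needs about four daily tests, conducted without ethanol. Relying on the opening session seems sensible because extinction is then minimal, but conditioned reinforcement by ethanol cues may be expressed only on some later days. It may also be restricted to sign-trackers, animals that engaged the predictive lever during training. Using each rat as its own control does not prevent this early miss.

For every rat and session, subtract pokes earning the neutral lever from pokes earning the ethanol lever, keeping the third opening as an index of general activity. Analyze opening, session and sign-tracking status together, with comparisons set in advance and adjusted for their number. Examine the whole series, because a preference may develop and then wane.

Investigation of unfamiliar openings could obscure early choice, although this is conjecture and gradual response learning is also plausible. Brief prior exposure to the openings offers no assurance of an immediate effect.

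The generality of the delay is uncertain. It derives from one laboratory, whereas others commonly obtain single-session effects with food cues and describe no habituation. Investigators should confirm the time course in their own apparatus.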